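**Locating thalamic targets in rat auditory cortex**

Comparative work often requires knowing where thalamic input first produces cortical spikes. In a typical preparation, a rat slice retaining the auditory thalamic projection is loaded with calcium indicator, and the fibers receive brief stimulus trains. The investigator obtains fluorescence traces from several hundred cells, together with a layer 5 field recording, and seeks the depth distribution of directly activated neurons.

Current adjustment alone is unlikely to isolate these neurons. Strong shocks evoke UP states, episodes of recurrent firing that greatly inflate the count. Shocks weak enough to avoid them also lose direct responders, because the network often ignites before short-latency spiking appears.

The remedy lies in the bath. First establish a current at which four pulses at 40 Hz consistently elicit UP states in standard ACSF. Next introduce a phosphate-free, sulfate-free solution containing about 4 mM CaCl₂ and 4.2 mM MgCl₂. Sustained firing must cease while the early field potential keeps its size, indicating that thalamic drive survives. Should bursts continue, reduce the current and test both solutions again. Map in the high-divalent solution from at least nine quiet trials, then demonstrate recovery on washout.

Elevated divalents raise spike threshold, so some targets may be hidden. Monosynaptic status also requires patch confirmation, with latency under 10 ms and jitter under 1 ms. Because the threshold order derives from sparse mouse data, rat tissue warrants an intensity series. Standard ACSF may suffice if dependable, pulse-locked spikes emerge well before UP states.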